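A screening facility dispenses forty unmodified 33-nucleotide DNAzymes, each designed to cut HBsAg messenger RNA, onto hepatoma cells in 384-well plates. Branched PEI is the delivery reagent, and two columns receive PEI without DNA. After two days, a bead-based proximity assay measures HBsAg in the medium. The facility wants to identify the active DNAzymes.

1. Why does the customary normalization to PEI-only columns fail?

Short DNA bound to branched PEI can halve HBsAg without targeting or toxicity. PEI alone does not, so inactive DNAzymes can look like hits.

2. What should define zero activity?

Use non-targeting, unmodified, single-stranded 33-mers at the same dose and PEI ratio, never naked DNA or plasmid complexes. Score each candidate as 1 − (candidate signal/control signal).

3. How should hits be confirmed?

Repeat both with another carrier and verify uptake. Evidence across cell lines is thin, so measure the background on your own plates.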